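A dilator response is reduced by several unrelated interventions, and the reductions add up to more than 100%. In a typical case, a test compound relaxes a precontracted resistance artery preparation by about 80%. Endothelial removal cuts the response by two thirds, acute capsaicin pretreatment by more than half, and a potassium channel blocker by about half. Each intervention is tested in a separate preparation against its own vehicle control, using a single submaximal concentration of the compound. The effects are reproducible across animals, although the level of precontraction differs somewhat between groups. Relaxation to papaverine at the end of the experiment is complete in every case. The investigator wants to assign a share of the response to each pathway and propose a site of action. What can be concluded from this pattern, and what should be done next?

The pattern shows sensitivity to all three interventions, but it cannot give shares or a site of action. Reductions need not total 100%, because pathways can run in series or amplify one another, and at a submaximal concentration a modest loss of sensitivity can remove much of the response. The channels may simply lie downstream of endothelium or nerves.

The interventions may also overlap. In rat mesentery, CGRP released by capsaicin can suppress endothelial NO synthesis, so capsaicin and denudation may remove the same component. Acetylcholine relaxation can still look normal because prostanoids compensate. Other vessels need their own check.

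Unequal precontraction could also inflate the reductions, since stronger tone is harder to relax. Complete relaxation to papaverine shows that the muscle can relax, but doesn't exclude this.

Next, run full concentration-response curves at matched tone, comparing control, denudation, capsaicin and both together in segments from each animal. Then add the channel blocker to each. No further inhibition suggests a shared pathway, provided each intervention is complete and some response remains, while extra inhibition suggests partly separate routes. Confirm denudation with acetylcholine and desensitisation with a capsaicin rechallenge after washout. Check that denuded vessels still respond to capsaicin, since denudation can injure nerves, and use submaximal nitroprusside to detect nonspecific inhibition.

Also compare capsaicin with vehicle in 100 µM nitro-L-arginine plus 10 µM indomethacin. A persisting difference supports a neural component. If it disappears, NO loss could explain it, although nerves and NO might act in series.

To locate the action, test TRPV1 and CGRP receptor antagonists without capsaicin pretreatment, and measure CGRP release or responses in isolated endothelial cells. Until then, report the relaxation as sensitive to each intervention, without assigning percentages to pathways or equating capsaicin-sensitive with neural.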